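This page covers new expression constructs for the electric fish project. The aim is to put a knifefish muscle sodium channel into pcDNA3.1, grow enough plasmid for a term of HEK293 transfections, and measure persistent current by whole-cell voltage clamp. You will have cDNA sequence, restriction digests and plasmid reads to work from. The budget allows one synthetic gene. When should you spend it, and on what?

Buy a maximally divergent recoding if the gene rearranges even under gentle growth conditions.

1. Grow about ten clones normally and in an unstable-DNA strain at 30 °C. Include a stable same-backbone plasmid to expose handling faults.
2. Scale up, digest and fully sequence. Any condition that preserves the gene makes synthesis unnecessary.
3. If your construct alone fails both, change every base you can without altering the protein. This stabilizes two poison frog NaV1.4 genes that still recombine after routine optimization, though it is unproven for fish.
4. Order with automatic optimization off, and accept the gene once it passes stability and function checks.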